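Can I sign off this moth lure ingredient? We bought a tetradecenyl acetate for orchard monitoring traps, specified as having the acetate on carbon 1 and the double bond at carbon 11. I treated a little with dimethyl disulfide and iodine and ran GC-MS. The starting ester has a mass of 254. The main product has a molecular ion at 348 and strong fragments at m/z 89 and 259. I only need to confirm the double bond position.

Your acetate sits ten carbons away from the nearer olefinic carbon, so the double bond is isolated and the ordinary interpretation applies.

Trouble arises when the oxygen-bearing carbon directly adjoins the double bond. At room temperature, such allylic acetates slowly trade acetate for methylthio, giving mainly two isomeric unsaturated thioethers, with tris(methylthio) products still minor after four days. Free allylic alcohols mostly add normally, although acid hydrolysis then leaves chiefly thioethers too. Your compound has no oxygen in that position.

Go ahead as usual. The gain from 254 to 348 is 94, which means that two methylthio groups have been added and the acetate is still there. Cleavage between the sulfur-bearing carbons gives two fragments whose masses sum to the molecular mass, as 89 and 259 do. The 89 ion contains the three carbons at the methyl end, and the 259 ion contains the other eleven with the acetate.

The double bond therefore joins carbons 11 and 12. You can sign off its position without further derivatization.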